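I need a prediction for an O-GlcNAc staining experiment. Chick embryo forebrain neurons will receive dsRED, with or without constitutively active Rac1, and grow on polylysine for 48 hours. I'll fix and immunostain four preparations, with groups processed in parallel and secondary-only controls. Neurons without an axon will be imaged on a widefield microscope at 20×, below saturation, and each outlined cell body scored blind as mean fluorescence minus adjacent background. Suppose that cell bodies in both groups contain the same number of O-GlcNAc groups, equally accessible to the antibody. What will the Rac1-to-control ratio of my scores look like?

I first need to work out what the score measures. A widefield microscope at 20× collects light from most of the thickness of a cell body, so background-subtracted mean fluorescence is approximately the total stain divided by the outlined area. Equal numbers of accessible O-GlcNAc groups give equal totals, but they give equal means only if the cell bodies have equal footprints.

That makes me concerned about the treatment itself. Active Rac1 drives lamellipodial growth and cell spreading, and on an adhesive surface it should turn compact, axonless neurons into broader, flatter cells. The effect need not be large to matter: a 20% increase in diameter gives 44% more area and lowers the mean by about 30%. A change of that size is quite plausible with constitutively active Rac1. Selecting neurons without axons matches their developmental stage but not their spreading, and blinding, parallel staining and secondary-only controls do not correct for area.

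Could the optics offset this? A rounded control cell loses some blurred light outside its outline, and flattening would recover part of it. At 20×, however, I would expect that gain to be smaller than the dilution caused by spreading. Drawing a tight outline that excludes the lamellae would not fully solve the problem either, because the central region can also become thinner.

I therefore expect a Rac1-to-control ratio below 1, approximately equal to the control area divided by the Rac1 area. As a rough estimate, footprints 1.3 to 2 times larger would give about 0.75 to 0.5, which would look like a loss of O-GlcNAc although none occurred. I would record each cell's area and compare integrated fluorescence, calculated as area multiplied by the background-subtracted mean, using outlines that include the whole spread cell body. Under your assumption, that ratio should be close to 1.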